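Injecting medaka fish eggs with DNA supplies protein within a day. Two constructs can yield equally in the customary site, the cytoplasm, although one is far more productive in the yolk, possibly because its promoter is especially active in the surrounding layer.

Chemists likewise compare light-driven catalysts in a solvent rich in DMSO, so that the greasy ones dissolve. One catalyst, deazaflavin, attacks that solvent and hastens its own destruction, yet works well in aqueous buffer. In both cases, a convenient common condition conceals a good candidate.

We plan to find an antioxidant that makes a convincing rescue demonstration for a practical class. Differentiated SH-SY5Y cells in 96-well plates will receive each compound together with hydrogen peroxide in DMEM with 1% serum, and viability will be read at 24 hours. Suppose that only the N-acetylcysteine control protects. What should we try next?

Here too, dissimilar candidates get only one environment in which to succeed, and any that need another will be underrated. The antioxidants correspond to the constructs and catalysts, and the medium to the injection site or solvent. We might therefore discard an excellent demonstration compound. Unlike the chemists, however, we have no identified ingredient to remove, so we must change the whole medium.

In these cells, DMEM with 1% serum can hide protection that appears in Neurobasal, even without pretreatment. The evidence is limited to carnosic acid, and the reason is unknown. N-acetylcysteine protects in both media, so its success cannot validate the negatives.

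One day before treatment, move cells into serum-free Neurobasal-A with 0.4% antioxidant-free B27, keeping a DMEM set alongside. Titrate peroxide separately to obtain matched injury, because the same dose does more harm in Neurobasal. Then add the candidates with peroxide for 24 hours, including 5 µM carnosic acid as a reference that responds to the medium.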